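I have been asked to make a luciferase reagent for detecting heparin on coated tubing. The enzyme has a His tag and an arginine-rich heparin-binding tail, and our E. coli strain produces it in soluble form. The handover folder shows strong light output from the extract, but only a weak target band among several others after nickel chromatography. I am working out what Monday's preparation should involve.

The tail catches my attention. Cationic fusions can be fully soluble yet slip past nickel, perhaps because something covers the tag. Working faster or removing DNA could leave that loss untouched, so I will start by blotting the flow-through and wash.

On Monday I will add one part 2% sarkosyl to nine parts whole lysate, with EDTA-free protease inhibitors present. The important step is to leave it turning gently at room temperature for 15–18 hours before any centrifugation. On Tuesday I can spin, filter, load and wash, then elute toward 500 mM imidazole with 0.2% sarkosyl in the elution buffer. Dialysis will remove the detergent. I will not substitute polysorbate 80, since detergents differ in their effects.

This can give much cleaner, still folded protein, but it has been tried on few scaffolds, and my luciferase may dislike detergent or a warm night. I will purify an untreated portion too, then compare recovery, clipping, aggregation and light output per mole before committing the remaining pellets.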